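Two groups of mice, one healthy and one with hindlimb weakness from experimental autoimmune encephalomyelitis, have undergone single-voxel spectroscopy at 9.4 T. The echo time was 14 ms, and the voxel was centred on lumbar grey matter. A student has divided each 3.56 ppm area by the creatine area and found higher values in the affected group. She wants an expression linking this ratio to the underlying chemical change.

Reporting increased myo-inositol, and hence gliosis, would assign the whole area to what is probably its smaller contributor. Glycine resonates roughly 15 Hz from myo-inositol's nearest multiplet, within one cord linewidth. The ratio is therefore

R = (a[glycine] + b[myo-inositol])/[creatine],

where a and b depend on the sequence. Even after stable creatine/water is confirmed, one equation holds two unknowns. Glycine appears to dominate in this tissue, making it the likelier source of the rise.

The missing information comes from myo-inositol's other resonances, notably 4.06 ppm. Hence fit through 4.2 ppm with sequence-matched patterns for both compounds, using consistent voxels and water linewidths within about 28 Hz. Retain Cramér-Rao bounds up to about 15% and give the numbers retained per group. Widespread myo-inositol failure leaves its change unresolved.

Because evidence for glycine dominance is slim, test two consequences. Deleting glycine should spoil the 3.45–3.65 ppm fit in cord but scarcely in hippocampus. Near 30 ms, its uncoupled signal should survive while myo-inositol fades, as phantoms can verify. Gliosis must be shown separately, for example by staining.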